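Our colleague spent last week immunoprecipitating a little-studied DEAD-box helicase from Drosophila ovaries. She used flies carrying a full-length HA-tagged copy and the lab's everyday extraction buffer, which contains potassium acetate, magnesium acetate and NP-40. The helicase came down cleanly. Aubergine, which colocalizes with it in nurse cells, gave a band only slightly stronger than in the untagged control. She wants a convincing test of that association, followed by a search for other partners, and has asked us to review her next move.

Most people would now make flies with the motif II E→Q substitution, because it freezes Vasa on its partners. That could cost months and give a weaker band. The same substitution can leave another helicase clamped on RNA and nearly unable to hydrolyze ATP, yet worse at binding its protein partner. The evidence for this failure is narrow, but it is enough that she should not assume the mutant is a trap.

Her wild-type flies are the right starting material. What she should change first is the buffer, whose magnesium allows ATP turnover and release to continue after extraction.

She should homogenize ovaries in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol and 0.1% NP-40 with protease inhibitors, leaving out magnesium and ATP. After confirming that her beads withstand the reductant, she should bind for one hour at 4°C and give three washes in that same solution.

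Two matched batches belong beside it. One gets 5 mM magnesium acetate in place of EDTA, and the other gets magnesium with ATP or AMP-PNP. Chelation is known to help only a couple of helicases, and nucleotide can either support or break an interaction, so she cannot predict the outcome. For each batch, she should calculate Aubergine signal divided by recovered helicase and take the buffer with the greatest enrichment over untagged ovaries. Any future mutant must outperform wild type by this measure.

For the wider search, she should analyze both nucleotide-free and nucleotide-containing preparations, since the best buffer for Aubergine may lose other proteins. New candidates need reciprocal immunoprecipitation at endogenous levels and a pull-down with purified helicase. If she pursues ribosomes or other assemblies held together by divalent metals, she should omit EDTA. She must also put magnesium back before measuring enzyme activity.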